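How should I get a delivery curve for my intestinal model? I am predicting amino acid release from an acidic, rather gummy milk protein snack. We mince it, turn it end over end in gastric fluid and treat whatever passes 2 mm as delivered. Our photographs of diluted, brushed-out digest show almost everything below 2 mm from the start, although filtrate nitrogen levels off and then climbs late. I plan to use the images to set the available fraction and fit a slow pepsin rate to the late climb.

Hold off on that fit, because both inputs may be wrong for the same reason. Gummy fragments can travel as clumps that survive tumbling and sit on the sieve. Your brush separates them, so the images overstate early availability. When the clumps eventually loosen, nitrogen rises, and your model would credit that to pepsin.

Get the size that actually reaches the sieve first.

1. Photograph the starting mince as it is and after dispersal. Prepare two tubes per time point, with replicates.
2. Tip one gently into a broad dish and photograph it straight away in its own liquid. Add no water or stain, and do not rinse or brush. This step matters most. Tilt the dish to see what moves as a unit.
3. Disable watershed splitting, size each unit as d = 2√(area/π), and find the fraction of area belonging to units over 2 mm.
4. Now dilute, disperse and rephotograph it. If the intact area-weighted median divided by the dispersed median exceeds one by more than replicate scatter, suspect clumping. Run a nonsticky gel to allow for chance overlap.
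5. Sieve the second tube and photograph the residue before rinsing. Use the same small rinse throughout, and check separately whether extra rinsing increases passage.
6. Weigh aliquots promptly and compute 100 × blank-corrected filtrate nitrogen / initial gel nitrogen.

Use that measured passage as your delivery curve, with the intact images to explain its shape. Measure free amino groups and pH as well. If the residue disperses into pieces under 2 mm, and the late climb coincides with shrinking clumps but little new hydrolysis, model it as clump breakup.

The support for this explanation is mostly visual, and paired imaging is untested, so try a small pilot. Also label the curve as specific to tumbling, since stronger mixing may remove much of the delay.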